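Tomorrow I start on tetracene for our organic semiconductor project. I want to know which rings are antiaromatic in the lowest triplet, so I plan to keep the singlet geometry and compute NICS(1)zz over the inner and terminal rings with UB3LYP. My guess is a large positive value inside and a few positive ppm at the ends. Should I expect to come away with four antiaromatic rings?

Small triplet NICS values can change sign between methods. In vertical triplet naphthalene and anthracene, UB3LYP sits about 10–30 ppm above full π-space CASSCF, enough to change anthracene's outer-ring label, though the gap doesn't say which is right. For tetracene that is a risk I need to check, so I can't count on four or subtract an offset. I'll run UHF with the same geometry and basis and report both values. Clear agreement in sign keeps a label. If signs differ or either value is near zero, I'll write "method-dependent" and add CASSCF as a third opinion if I can afford it.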